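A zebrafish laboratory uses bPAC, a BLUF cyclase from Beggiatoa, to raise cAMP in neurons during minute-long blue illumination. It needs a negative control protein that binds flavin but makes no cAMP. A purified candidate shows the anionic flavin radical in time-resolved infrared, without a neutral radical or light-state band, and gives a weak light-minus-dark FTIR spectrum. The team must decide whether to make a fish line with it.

**1. Most people would begin by accepting the candidate on its two negative spectra. Why is that unsafe?**

Neither establishes inactivity. Pulsed infrared measures conversion per excitation, but a minute of light allows rare conversions to accumulate if each lasts seconds. FTIR measures only the change on illumination, so an already active population is invisible. The supposed control could make cAMP about as efficiently as its parent.

**2. Which quick observation would raise doubt?**

A red shift in the flavin's visible absorption during sustained illumination would do so, even at a fraction of the parent's shift. Evidence linking this to activity is limited and may not carry over to bPAC, so an assay is needed either way.

**3. What should decide the matter?**

Turnover under continuous light should decide it. Follow pyrophosphate by coupled NADH oxidation at 340 nm, checking against quenched reactions that receive coupling reagents afterward. Vary ATP to obtain kcat, KM and kcat/KM for candidate and parent. Compare absolute dark rates too, because a control that makes cAMP in darkness also fails.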